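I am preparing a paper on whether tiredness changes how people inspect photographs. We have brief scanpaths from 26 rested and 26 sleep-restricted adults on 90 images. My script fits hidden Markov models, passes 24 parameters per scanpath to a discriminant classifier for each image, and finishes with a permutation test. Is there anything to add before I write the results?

Add an outer loop over fitting seeds. Your permutation test treats the fitted parameters as given, yet another random initialization would produce different ones and might reverse your verdict. Having 90 images does not guarantee protection.

1. Commit to ten or more seeds and rebuild all models under each, holding state number and ordering constant.
2. Reduce the parameters to their first principal component, as 24 features are too many for 52 people. Estimate scaling, component and discriminant inside training folds, never scaling the groups separately.
3. Within every seed, redo cross-validation for roughly 2,000 reassignments of participants to sleep groups. Confirm that these average close to 50%. A much higher baseline suggests leakage, which extra features magnify.
4. Tabulate mean accuracy, median accuracy, empirical chance and p for all seeds, without favoring any.

Write your conclusion from the whole table. Mixed significance means fragile evidence, while agreement establishes computational stability and still leaves replication to be done. Include ordinary fixation measures, which may detect tiredness when the classifier cannot.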